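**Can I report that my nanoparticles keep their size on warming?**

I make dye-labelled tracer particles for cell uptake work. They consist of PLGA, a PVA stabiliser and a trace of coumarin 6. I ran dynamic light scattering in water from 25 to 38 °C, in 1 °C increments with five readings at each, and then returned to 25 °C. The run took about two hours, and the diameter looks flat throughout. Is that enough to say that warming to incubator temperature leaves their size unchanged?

**Best answer**

Yes, provided the ordinary quality checks pass.

A flat curve from slow warming deserves suspicion when the particles contain uncrosslinked poly(N-isopropylacrylamide), or PNIPAM, which is sometimes blended into PLGA. Their hot size depends on how fast they cross a transition near 32–35 °C, so they should be given a rapid jump before anyone calls them unresponsive. Your ingredients include no PNIPAM, and none of them undergoes that kind of collapse in water over your range. A steady diameter is what you should expect.

You can finish the analysis with the files you already have.

1. Confirm that the instrument adjusted the viscosity of water for each temperature. Water thins appreciably on warming, and a fixed value would distort the diameters.
2. Look through the correlation curves and count rates for signs of dust or settling. Note any readings you exclude and why.
3. Check that the five readings at each temperature show no steady drift, then calculate their mean and standard deviation.
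4. Plot those means against temperature, keeping to one measure of size throughout. Check that the distribution has not broadened or gained a second peak.
5. Work out the percentage reduction, 100 × (1 − warm diameter/cold diameter), and compare it with the percentage scatter among your repeats.
6. Overlay the first and last 25 °C distributions to confirm that nothing changed permanently.

If the differences fall within your repeatability, write that no size change was detected between 25 and 38 °C in water over two hours. Include the concentration and temperature schedule.

Keep the claim to those conditions. Culture medium contains salts and often proteins, and PLGA hydrolyses over longer periods, so stability during a long cell incubation is a separate question. For the question you asked, your incremental run was the right experiment.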